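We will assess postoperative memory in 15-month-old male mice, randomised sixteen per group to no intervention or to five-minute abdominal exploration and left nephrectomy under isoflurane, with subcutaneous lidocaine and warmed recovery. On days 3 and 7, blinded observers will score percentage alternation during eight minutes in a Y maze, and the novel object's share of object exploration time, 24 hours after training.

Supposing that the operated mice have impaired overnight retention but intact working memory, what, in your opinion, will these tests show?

The two tests place different demands on memory. Spontaneous alternation requires a mouse to remember the arms visited over the preceding seconds, whereas object recognition after 24 hours requires consolidation and overnight retention.

Soreness after nephrectomy could reduce activity, particularly on day 3. However, both outcomes are proportions, so a moderate reduction should mainly add noise. It would distort the result if mice barely entered the arms or sampled the training objects, which arm entries and exploration times will reveal. Each time point should use a fresh set of objects.

Under the stated supposition, both groups should alternate at similar rates, roughly 60 to 70%, even if operated mice make fewer entries. Controls should devote roughly 60 to 70% of their object exploration to the novel object, while operated mice should fall towards the chance level of 50%. The expected result is therefore preserved Y maze alternation with reduced novel object preference on day 3, and again on day 7 if the impairment persists.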